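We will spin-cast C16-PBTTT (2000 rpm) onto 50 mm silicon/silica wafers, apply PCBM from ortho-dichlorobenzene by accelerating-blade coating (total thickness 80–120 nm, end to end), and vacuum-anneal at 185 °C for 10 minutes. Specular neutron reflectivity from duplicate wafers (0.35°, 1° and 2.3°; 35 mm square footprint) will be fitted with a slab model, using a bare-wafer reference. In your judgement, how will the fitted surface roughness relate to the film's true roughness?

The important detail is the accelerating blade. Deposited thickness depends on blade speed, so this method produces a wedge, here running from 80 to 120 nm. If the gradient is roughly linear over the 50 mm wafer, a 35 mm footprint samples about 28 nm of that range, equivalent to a standard deviation of about 8 nm. The local roughness of a smooth film of this kind might be roughly 1–3 nm, although PCBM crystallisation during annealing could raise it.

Neutrons are laterally coherent over only micrometres to tens of micrometres, so the measurement adds intensities from regions of different thickness. Each region gives Kiessig fringes with its own spacing, about 0.006 Å⁻¹ for a 100 nm film. With a 28 nm spread, those fringes largely cancel by Q of roughly 0.02 Å⁻¹, after only a few oscillations and early in the range your three angles cover.

A single-thickness slab model will mainly have to reproduce that damping by broadening its interfaces. I would therefore expect the fitted surface roughness to overestimate the true local value, possibly severalfold, with some of the error appearing as spurious PBTTT/PCBM intermixing. It will not necessarily equal 8 nm, because real roughness also suppresses the average reflectivity at high Q, whereas a wedge mostly erases fringes. The fit may consequently be poor as well as biased. Duplicate wafers will share the gradient, and the bare wafer constrains only the substrate, oxide and instrument.

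The best remedy is to coat the neutron samples at constant blade speed and confirm uniformity by ellipsometry. If you need the gradient, narrow the beam along it to a few millimetres, accepting longer counting times, or map the thickness and fit an incoherent sum over that distribution. Use AFM at several positions to measure the local surface roughness independently.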